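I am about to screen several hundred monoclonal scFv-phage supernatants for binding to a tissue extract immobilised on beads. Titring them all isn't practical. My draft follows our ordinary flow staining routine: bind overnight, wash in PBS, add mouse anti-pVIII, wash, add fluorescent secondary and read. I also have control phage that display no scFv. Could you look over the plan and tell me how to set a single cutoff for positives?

Drop the first wash, and don't replace it with a spin. A single cutoff needs a background that barely changes with titre. In your draft, concentrated supernatants leave more phage stuck nonspecifically, and these get stained just like binders. Unbound phage left in the well seem to compete for excess antibody, holding background down while leaving enough signal to find hits. The mechanism is unproven and the support comes from one system.

After overnight binding, pipette anti-pVIII straight into the mixture to 1 µg/mL. Give it an hour of shaking at room temperature, pellet the beads, wash once with PBS and apply secondary at about 4 µg/mL.

Before committing your samples, take control phage spanning 10^8 to 10^10/mL through both versions, ideally beside a known binder, and keep the version with the steadiest baseline. Recheck if you ever increase the primary.

For the cutoff, divide each clone's geometric mean fluorescence by the average across those controls. Twofold is a reasonable convention. Hits remain provisional until titred, sequenced and checked on tissue.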